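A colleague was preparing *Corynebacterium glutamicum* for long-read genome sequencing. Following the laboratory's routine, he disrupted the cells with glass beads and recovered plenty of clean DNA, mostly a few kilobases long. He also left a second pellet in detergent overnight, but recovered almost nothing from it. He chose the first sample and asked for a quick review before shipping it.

Hold the shipment, because the beads probably sheared the DNA, while detergent left the cells intact. Repeat the extraction with Zymolyase 100T at 15 units/ml in lysis buffer with 5 mM DTT and SDS, Triton X-100 and Tween-80 at 2% each. Give it 30 minutes at 50°C followed by 3 hours at 37°C, and purify gently. This yeast reagent supplies protease alongside glucanase, which may explain why it helps open a bacterium without yeast glucan. The method is little tested, so confirm on a gel that fragments approach 20 kb.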